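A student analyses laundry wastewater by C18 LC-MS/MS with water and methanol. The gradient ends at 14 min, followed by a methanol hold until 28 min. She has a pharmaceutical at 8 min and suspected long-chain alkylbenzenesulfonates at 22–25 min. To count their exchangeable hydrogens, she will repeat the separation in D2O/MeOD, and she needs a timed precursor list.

**1. Which retention times can she reuse?**

She can reuse the pharmaceutical's, starting with ±0.4 min, because gradient peaks usually move little. Surfactants with a polar head and long apolar tail that elute in the hold can arrive up to about 10 min earlier in deuterated eluents. Windows centred on their old times could miss them entirely.

**2. What window do the sulfonates need?**

She should acquire from 12 min, two minutes before the gradient ends, to beyond 25 min, since some late peaks stay put. She should look first at 14–17 min for sharper, bunched peaks. The evidence comes from one laboratory and column type, so she should run a late surfactant standard in both eluents before narrowing the window.

**3. How does she recognise the partners?**

With n hydrogens on O, N or S, [M−D]⁻ lies (n−1) × 1.00628 above the normal ion. These sulfonic acids have n = 1, so their m/z is unchanged. Accurate mass, corresponding fragments and homologues moving consistently confirm each pair.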